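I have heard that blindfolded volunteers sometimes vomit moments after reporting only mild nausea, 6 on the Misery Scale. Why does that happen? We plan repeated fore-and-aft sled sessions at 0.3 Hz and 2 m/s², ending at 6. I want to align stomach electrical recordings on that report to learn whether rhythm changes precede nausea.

The effect is real, but its cause has not been settled. Across several such sessions, around a quarter of riders retch or vomit at least once within half a minute of their 6. Sickness might escalate in seconds, or people might hold back the number that ends the ride. If they report late, a stomach change could appear to precede nausea that had already begun.

Pilot the timing first. Define 6 as the earliest mild nausea, supply an independent stop button, and timestamp a yes/no nausea answer with every rating. Observe for five minutes after the halt, marking any retching as movement artefact. Then ask when nausea started and how intense it was at the stop.

If it began well before 6 or was already strong, retrain and try halting at any reported nausea. If retching follows the first mild nausea within seconds, stopping at 4 or 5 may help, but would cost you the onset you want to record.

For your question, keep 6, record both onset reports, obtain consent for vomiting, and have bags and cleaning supplies beside the sled.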